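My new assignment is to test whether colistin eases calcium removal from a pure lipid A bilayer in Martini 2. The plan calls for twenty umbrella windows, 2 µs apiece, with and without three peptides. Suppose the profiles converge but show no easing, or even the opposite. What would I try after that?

I'd be stripping out a structural component and reading the whole cost as binding. Yet a material can respond to such a loss by changing state, and an additive can shift when it does. That contribution might cancel or outweigh the one I want.

Martini 2 lipopolysaccharide can freeze around a calcium-depleted patch, and does so more readily with colistin. Lipid A lacks the core sugars, so I can only suspect the same here. If it does freeze, I could wrongly dismiss displacement, and adding more peptide would probably make matters worse.

My next move would be to inspect all the windows for freezing. I'd map calcium, headgroups and nearby water separately, averaging each over the final microsecond, and calculate phosphate root mean square fluctuations over the same stretch. Pinpoint densities and less motion than in the unbiased, peptide-free bilayer would flag a window. I'd compare only where neither system is flagged, and call the question unresolved if nothing remains.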